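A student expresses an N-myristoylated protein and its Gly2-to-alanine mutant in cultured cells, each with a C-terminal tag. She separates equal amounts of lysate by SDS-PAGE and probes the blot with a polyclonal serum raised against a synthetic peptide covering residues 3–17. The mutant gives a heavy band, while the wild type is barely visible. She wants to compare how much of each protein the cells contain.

Bands arise from antibody binding, so they reflect epitope accessibility as well as protein amount.

**Question 1. Must the wild type be scarce?**
No. Myristate can nearly abolish recognition by a serum against an unmodified N-terminal peptide.

**Question 2. Do SDS, polyclonality and an immunogen lacking Gly2 prevent this?**
No. The antibodies may favor one epitope beside the lipid, which stays attached in SDS. That mechanism is unproven, and other sera may detect both forms.

**Question 3. What should she do?**
She should blot dilutions with both serum and tag antibody, and quantify from the tag. Strong tag signal with weak serum signal indicates masking.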